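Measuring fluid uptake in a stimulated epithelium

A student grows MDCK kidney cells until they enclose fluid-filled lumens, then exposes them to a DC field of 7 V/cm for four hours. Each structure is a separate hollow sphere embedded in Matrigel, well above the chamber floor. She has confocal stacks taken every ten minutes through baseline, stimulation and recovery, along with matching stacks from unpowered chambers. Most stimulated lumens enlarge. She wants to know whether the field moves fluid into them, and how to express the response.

Lumen volume reports net fluid movement as long as the wall stays intact. That condition can fail in domes, which are blisters continuous with a monolayer. A DC field makes the surrounding sheet migrate, probably damaging the rim, so a dome can shrink even though transport is inward. Domes therefore need their migration stalled by partial PI3K inhibition, and their surroundings verified as stationary.

These spheres are separate cysts in gel. They have no attached rim and no surrounding sheet to pull on them, so their volumes can be read directly. A migration inhibitor would only add a drug that might itself alter transport. Proceed with the ordinary analysis.

1. Select cysts from the baseline images, requiring a single lumen that lies entirely within the stack.
2. Outline the lumen in every slice. Sum the areas and multiply by the slice spacing to obtain the volume, V(t).
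3. Average each cyst's baseline volumes to obtain V0, and calculate V(t)/V0.
4. Inspect any sudden collapse for rupture, which becomes common near 10 V/cm. End that trace at the last intact frame and report the burst separately.
5. Process the unpowered controls identically.
6. Average within each chamber, then compare stimulated and control chambers at four hours. Report the difference with a confidence interval, and plot the full time course, including recovery.

Enlargement beyond that of the controls indicates net inward fluid movement caused by the field. Kidney cysts can reach roughly three times their starting volume within hours, so a large response is plausible. Volume alone does not identify the mechanism. Ions may crowd at the outer surface, cross the wall and draw water after them, but this explanation rests on modeling. The student can test for dependence on ion transport by asking whether ouabain reduces the swelling.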